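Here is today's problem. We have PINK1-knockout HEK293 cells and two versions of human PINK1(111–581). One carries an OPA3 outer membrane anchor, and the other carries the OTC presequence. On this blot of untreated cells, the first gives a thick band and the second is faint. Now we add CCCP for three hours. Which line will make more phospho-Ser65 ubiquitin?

The thick band is tempting, but choose OTC. Its presequence delivers PINK1 through the TOM import complex, with the predicted helix beginning at Ile111 intact to pack against the C-terminal extension. Those features predict activation better than abundance does. The anchor bypasses TOM, which probably explains why phosphorylation can be undetectable even after depolarization, despite reports of Parkin recruitment. Now, the evidence is narrow and labs disagree, so check for yourselves. Blot PINK1 and phospho-ubiquitin separately, with and without CCCP, beside wild-type and kinase-inactive controls.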